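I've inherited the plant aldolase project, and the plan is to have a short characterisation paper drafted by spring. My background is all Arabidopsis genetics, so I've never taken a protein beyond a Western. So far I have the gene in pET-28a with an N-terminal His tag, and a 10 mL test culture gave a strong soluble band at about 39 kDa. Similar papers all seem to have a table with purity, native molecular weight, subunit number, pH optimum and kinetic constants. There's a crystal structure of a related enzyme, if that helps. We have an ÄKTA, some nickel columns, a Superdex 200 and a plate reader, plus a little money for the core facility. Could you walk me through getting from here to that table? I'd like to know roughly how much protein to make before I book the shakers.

Book shakers for two 1 L cultures. You need about 5 mg, and should get well over that. Grow BL21(DE3) in LB with 50 µg/mL kanamycin to OD600 0.6, then induce with 0.2 mM IPTG overnight at 18 °C. Freeze one pellet as a spare.

Sonicate in 50 mM HEPES pH 7.5, 300 mM NaCl and 20 mM imidazole, clarify, load onto nickel, wash with 40 mM imidazole and elute with 250 mM. Run the Superdex in 20 mM HEPES, 150 mM NaCl, quantify by A280 and freeze aliquots with 10% glycerol. Coomassie gel densitometry gives purity.

Spend the core money on SEC-MALS or mass photometry, because gel filtration estimates depend on shape and can be wrong even when they match a published structure. Divide native mass by tagged subunit mass for subunit number. Expect a tetramer near 156 kDa, but treat the related structure only as a guide. Ask for two or three concentrations, since assemblies can separate on dilution, and report the concentration, buffer and any reductant with the mass.

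Assuming this is fructose bisphosphate aldolase, follow NADH loss at 340 nm using 0.2 mM NADH and excess triosephosphate isomerase and glycerol-3-phosphate dehydrogenase. Each substrate cleaved consumes two NADH, and remember the plate's path length correction. Scan pH 6 to 9.5 in overlapping buffers, checking that doubling the coupling enzymes changes nothing. Then fit triplicate initial rates at eight substrate concentrations spanning 0.2 to 10 times Km, ideally from two preparations. Practise on commercial rabbit aldolase first, and allow about two months overall.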